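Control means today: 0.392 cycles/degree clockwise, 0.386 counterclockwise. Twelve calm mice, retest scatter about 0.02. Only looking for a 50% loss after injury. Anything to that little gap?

No, there's nothing in that gap to worry about. It is 0.006 cycles/degree, or about 1.5% of your mean and less than a third of your retest scatter. Both values are right where you'd expect for healthy pigmented mice. A 50% loss would take you to about 0.195, a drop more than thirty times the difference between directions, so go ahead with the protocol as it is.

Do keep the two directions separate if the injury is to one eye. Clockwise motion mainly tests the left eye and counterclockwise the right, so averaging them would make a 50% loss in one eye look like 25%. Express each as a percentage of that mouse's own baseline, and compare with shams if you have them, since the uninjured eye can improve a little. For a bilateral injury, the average per mouse is fine.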